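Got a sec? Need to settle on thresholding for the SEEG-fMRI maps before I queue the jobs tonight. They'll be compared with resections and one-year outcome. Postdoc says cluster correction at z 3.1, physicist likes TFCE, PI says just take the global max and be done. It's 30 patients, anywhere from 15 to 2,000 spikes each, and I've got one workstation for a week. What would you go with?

I'd go with your PI's global maximum as the primary measure, with your postdoc's threshold deciding whether a map counts. With 15 to 2,000 spikes, cluster size will largely reflect statistical power, so overlap with the resection won't be comparable across patients. Peak location depends much less on the threshold.

Run everything at z above 3.1 with cluster-corrected p below 0.05, and take the highest surviving positive peak within the brain. Measure its distance to the cavity edge and fix the concordance rule tonight. I'd require the peak inside the cavity, with 10 and 20 mm as sensitivity checks. If nothing survives, call the map uninformative and report how many there were. Where patients have several spike types, choose the main one on clinical grounds, blind to maps and outcome.

Reserve discordant for maps with no significant cluster resected. If only a weaker cluster or the main cluster's edge was removed, call it indeterminate, since electrode dropout can weaken the true source and these patients may do well. That may not hold everywhere, so tabulate their outcomes separately and pool them as a sensitivity check.

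That should fit comfortably into your week. TFCE is attractive if you care about broad, weak responses, but it needs thousands of permutations per map, and you can't simply shuffle autocorrelated fMRI volumes. I'd leave it for later. Cluster overlap is the better secondary measure if you want to know how much of the network was removed.

Before queuing, run the patients with the fewest and most spikes end to end to check timing, registration and electrode dropout. Save the unthresholded maps too, so that trying another threshold won't mean refitting.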